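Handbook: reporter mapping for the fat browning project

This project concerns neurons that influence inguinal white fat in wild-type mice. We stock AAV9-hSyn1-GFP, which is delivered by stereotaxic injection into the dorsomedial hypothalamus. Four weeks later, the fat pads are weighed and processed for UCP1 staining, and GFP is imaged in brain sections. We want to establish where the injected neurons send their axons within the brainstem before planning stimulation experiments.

Use the stocked hSyn1 vector. Promoter choice becomes a concern when AAV9 is given systemically to label axons inside inguinal fat. There, hSyn1 can miss fibres positive for tyrosine hydroxylase or CGRP, and EF1α is the better starting point, although findings differ between labs and need a local check. Here the virus goes directly into the hypothalamus and the labelled axons are examined in the brain, where hSyn1 is well established.

1. Confirm coordinates with an atlas and a practice dye injection. The target is small, so placement largely determines which projections you see.
2. Under approved anaesthesia and analgesia, inject a small volume slowly, and leave the pipette in place for several minutes. This limits spread to neighbouring nuclei and reflux along the track.
3. Allow the planned four weeks, so that GFP can accumulate in distant axons.
4. Collect the fat, fix the brain by perfusion, and cut an ordered series of sections through the hypothalamus and brainstem. Keeping the order lets you follow tracts between levels.
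5. Inspect each injection site and counterstain for NeuN. This confirms that neurons in the intended area express the reporter. Exclude misplaced injections by criteria set beforehand.
6. Amplify with anti-GFP if fine branches are faint. The antibody helps in this case because the axons already contain reporter. Process an uninjected brain alongside to judge background.
7. Image with consistent settings and align the sections to the atlas. Distinguish smooth passing fibres from branched, varicose fields, since an axon crossing a region need not end there.
8. Report the projections for each mouse alongside its injection site, so that readers can judge the contribution of any spread.

There is no reason to replace the promoter. A ubiquitous one could add glial expression that would make the injection site harder to interpret.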